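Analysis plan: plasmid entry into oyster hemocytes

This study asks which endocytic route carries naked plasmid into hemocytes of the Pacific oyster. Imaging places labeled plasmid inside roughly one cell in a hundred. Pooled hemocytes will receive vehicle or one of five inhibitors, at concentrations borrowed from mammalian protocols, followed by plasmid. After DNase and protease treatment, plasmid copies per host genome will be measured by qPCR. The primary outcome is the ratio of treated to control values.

Ratios will be interpreted only after leakage is assessed, because drug-damaged cells can admit plasmid that survives surface digestion and outweighs rare uptake. Doses harmless to mammalian cells may injure hemocytes.

We will include an impermeant dye during exposure and calculate kd/f, where d is the newly leaky fraction, f the fraction normally taking up plasmid, and k the probe brightness of leaky cells relative to those cells. This term adds to the ratio, so detecting a halving requires it to be well below 0.5. Failing doses will be reduced. Because this safeguard is unvalidated, microscopy will accompany it.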